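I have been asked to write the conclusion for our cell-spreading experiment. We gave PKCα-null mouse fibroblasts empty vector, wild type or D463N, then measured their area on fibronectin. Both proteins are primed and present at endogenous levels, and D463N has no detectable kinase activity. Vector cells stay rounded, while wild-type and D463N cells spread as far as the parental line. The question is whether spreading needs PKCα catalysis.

I would hesitate if the mutant had failed. Primed D463N binds ATP over 1,000-fold more weakly than wild type and can lose non-catalytic functions that inactive D463H retains. Reports on this are mixed, so a failure would have sent me to check both alleles and their ATP affinities myself.

But our D463N cells spread normally. Whatever else this protein has lost, it keeps what spreading needs, and I have no failure to explain. I will write the ordinary conclusion that PKCα catalysis is dispensable for spreading under these conditions.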